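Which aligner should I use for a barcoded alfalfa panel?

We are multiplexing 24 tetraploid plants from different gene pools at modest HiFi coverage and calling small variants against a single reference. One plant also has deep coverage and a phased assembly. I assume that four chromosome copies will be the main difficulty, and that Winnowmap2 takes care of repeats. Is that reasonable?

Begin with minimap2. The two are level on human samples, yet Winnowmap2 tends to lose small-variant F1 when plants differ structurally from their reference. Few genomes underpin this advice, and truth derived with minimap2 could flatter it, so compare them on your assembled plant.

Ploidy may also be your smaller problem. It mainly blurs dosage, whereas sequence missing from the reference creates alleles that do not exist. Its reads attach to other repeat copies, sometimes at mapping quality 60 in regions you trust. Repeat awareness cannot find a correct location when there is none.

To check, align all four haplotypes to the reference and derive truth variants where every haplotype aligns one-to-one. Generate synthetic reads from those haplotypes at around 10-fold and 30-fold depth. Make a second set containing only reads with more than 50% of their bases from the one-to-one intervals, and call both sets at ploidy 4. Better precision that no longer erodes with depth points to mismapping. Some recall may be lost, and the filter is only diagnostic, since it requires known origins.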